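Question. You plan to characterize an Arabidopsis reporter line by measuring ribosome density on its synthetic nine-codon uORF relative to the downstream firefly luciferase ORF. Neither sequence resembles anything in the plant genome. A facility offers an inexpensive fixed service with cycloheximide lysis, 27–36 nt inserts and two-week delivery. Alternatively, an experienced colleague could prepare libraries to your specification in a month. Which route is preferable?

Model answer. Confusion with native transcripts threatens neither route, because both sequences are unique.

A fixed service imposes one acceptance range on both halves of a comparison. That is fair only if the same proportion of each falls inside the range.

Even in cycloheximide, some ribosomes leave 21–25 nt footprints, apparently because their A-sites are unfilled. These can be enriched near starts and, in one group's experience, at stops. Every codon of this uORF is near both, whereas most of luciferase is far from either. The facility's data could make the uORF look less occupied than it is.

The colleague is the better choice, since 27–36 nt inserts probably give a low ratio, though perhaps not by much. Support from other groups is mixed and individual uORFs differ, so the reporter needs its own check. Specify a cut of about 20–38 nt, size classes defined at native stop codons, and a periodicity test on the short reads. Then compare the long-only per-codon ratio with the combined one, and record both with their size windows.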